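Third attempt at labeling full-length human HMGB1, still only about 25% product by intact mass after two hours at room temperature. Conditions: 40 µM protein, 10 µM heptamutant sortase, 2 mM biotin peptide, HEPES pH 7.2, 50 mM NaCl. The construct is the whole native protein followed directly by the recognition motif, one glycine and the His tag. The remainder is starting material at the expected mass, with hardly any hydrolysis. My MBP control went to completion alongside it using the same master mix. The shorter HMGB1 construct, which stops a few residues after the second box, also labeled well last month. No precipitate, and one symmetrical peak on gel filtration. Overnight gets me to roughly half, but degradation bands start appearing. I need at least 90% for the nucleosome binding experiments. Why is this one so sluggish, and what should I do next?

The likeliest culprit is HMGB1's acidic tail. Its last 30 residues are all aspartate and glutamate, and an acidic run directly before the motif can make ligation slow and incomplete even when it is disordered, possibly by hindering binding in sortase's hydrophobic pocket. The tail also folds back onto the basic boxes and linkers, especially at low salt, which may shield the motif. That fits the good labeling of the tailless construct, while MBP clears the reagents and the lack of hydrolysis suggests sortase rarely engages the motif.

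I would reclone with GGGGSGGGGS between the tail and the motif, keeping the glycine after it. Even one glycine can help, but the reaction would probably still take hours, so the longer spacer suits a protein that degrades. Your long tail may need 15 residues, so run a pilot with your 2 mM biotin peptide, checking masses every 30 minutes until product levels off.

Meanwhile, try the existing protein at 50, 150, 300 and 500 mM NaCl, at pH 7.5, to loosen the tail's contacts, although salt alone may not be enough. Keep the other concentrations unchanged, include MBP at the highest salt, and check masses at 30 minutes and two hours. At the best condition, raise sortase to 20 to 40 µM and allow up to four hours. Add EDTA-free protease inhibitors, since the overnight damage probably comes from trace protease. Incubating HMGB1 without sortase will show which preparation carries it.

The fallback is N-terminal labeling, using a protease-exposed glycine and a biotin peptide carrying the motif, or an N-terminal AviTag with BirA. Keep the acidic tail, because it affects nucleosome binding, and check that the labeled protein binds like native HMGB1.

You can also get 90% labeled material without 90% conversion. Product loses its His tag, so nickel resin will remove starting material, along with the sortase if it is His-tagged. Use 300 to 500 mM NaCl and 10 to 20 mM imidazole to limit sticking, then promptly gel filter the flow-through into assay buffer to remove free biotin peptide and salt. Confirm by intact mass. Even your current two-hour reaction should give usable material this way, if you can spare the protein.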